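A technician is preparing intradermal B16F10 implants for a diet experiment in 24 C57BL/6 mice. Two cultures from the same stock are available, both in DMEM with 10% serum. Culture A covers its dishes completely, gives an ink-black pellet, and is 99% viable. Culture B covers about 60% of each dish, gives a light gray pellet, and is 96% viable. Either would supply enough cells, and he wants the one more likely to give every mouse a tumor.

**1. The usual choice is the darker, more viable culture, so why does that fail?**

Viability shows only that cells are alive. Crowded B16F10 cells turn black and dendritic and form tumors less well, while still excluding dye.

**2. Which culture should he inject?**

He should use B, because gray-to-white pellets give better tumors and it meets the 95% viability minimum.

**3. What should happen to A?**

He should replace it with a fresh thaw, keep that below 80% confluence at every passage, and check its color at each spin.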